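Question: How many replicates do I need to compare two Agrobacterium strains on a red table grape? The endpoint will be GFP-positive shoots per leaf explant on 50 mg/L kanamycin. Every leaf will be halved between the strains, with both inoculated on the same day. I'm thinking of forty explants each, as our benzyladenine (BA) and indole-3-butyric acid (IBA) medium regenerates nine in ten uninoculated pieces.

Best answer: People will warn about leaf and batch variation, but your paired halves already balance those. The weaker point is a baseline borrowed from an easier process. Success with steps omitted may say little about success with them included, and if the true baseline is near zero, no affordable replication separates the groups.

Your nine in ten omits infection and selection. With those added, a good grape medium can stop delivering shoots, though why is unknown. Two zeros would make different strains look equally useless.

First find a medium on inoculated, kanamycin-selected leaves. Changing IBA alone may be futile, so also try indole-3-acetic acid (IAA), spacing both by 0.1 mg/L from 0.1 to 0.5. Centre BA on 2.5 mg/L, where 0.4 IAA is the best lead, albeit from sparse evidence in one cultivar. Carry each combination from preculture through shooting, with about 150 explants over at least four plates. Then calculate replication from the winner's transgenic shoot rate.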